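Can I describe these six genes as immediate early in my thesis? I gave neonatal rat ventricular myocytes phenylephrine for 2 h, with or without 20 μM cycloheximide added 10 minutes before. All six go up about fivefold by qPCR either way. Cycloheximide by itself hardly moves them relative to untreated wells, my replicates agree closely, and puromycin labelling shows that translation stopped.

Most people would compare the two stimulated groups, find no difference and say yes. However, your controls cannot reveal what happened before harvest. Transcripts that match at 2 h may have been 20–80% inhibited an hour earlier. The likely explanation is that cycloheximide activates stress kinases and prevents repressor synthesis, so RNA keeps building. True immediate early genes often overshoot by 2 h, which makes mere equality worth checking.

Measure the phenylephrine response at 0.5, 1, 2 and 4 h. At each gene's first rise and later, collect untreated (U), phenylephrine (S), drug-only (C) and combined (B) wells. Where induction is significant, work out 1 − (B − U)/(S − U) using linear quantities rather than Ct values. See whether 1 − (B − C)/(S − U) alters the verdict.

By convention, staying below 20% from the first rise earns "immediate early." An early 20–80% means probable second phase despite recovery, and over 80% with no drug-only effect means clear second phase.

The evidence concerns grouped transcripts under endothelin-1, so plot your own curves. For now, write that the six are resistant at 2 h and unclassified.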